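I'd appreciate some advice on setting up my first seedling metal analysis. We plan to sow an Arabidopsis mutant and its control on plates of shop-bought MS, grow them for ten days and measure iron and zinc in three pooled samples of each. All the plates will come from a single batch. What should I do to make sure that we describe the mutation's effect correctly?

Start with the manufacturer's complete recipe, and keep the product if it has no form of citrate. That ingredient reduces seedling iron at your harvest age and can make an otherwise unclear mutant zinc deficit stand out, even within a single batch of plates.

If it's included or the recipe is withheld, assemble MS yourself from the salts, adding citrate separately at 0, 50 and 100 µM (final pH 5.7). Compare mutant-to-control metal ratios across these and your bought medium. If they all agree, continue with the product. If citrate changes them, name the citrate concentration whenever you describe the mutation's effect.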